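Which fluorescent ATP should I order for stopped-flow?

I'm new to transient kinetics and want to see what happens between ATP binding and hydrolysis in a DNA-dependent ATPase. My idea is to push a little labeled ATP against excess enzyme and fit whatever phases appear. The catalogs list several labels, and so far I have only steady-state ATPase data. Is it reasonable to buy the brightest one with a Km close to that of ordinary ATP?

**Best answer**

Order the diphosphates first, and look for one whose Kd is well below the enzyme concentration you can reach in the cell.

Your label keeps reporting after hydrolysis. A loosely held product falls off and dims, and when this quickly follows a slow conformational change, the dimming runs at that change's rate. A small rise can thus shrink, vanish or turn into a fall. For instance, if bound product has 1.5 times the enhancement of the initial complex, a one-third drop in occupancy erases the phase. Neither brightness nor Km warns you of this.

Here is how I would proceed.

1. Mix enzyme-DNA with several concentrations of each diphosphate. Fit kobs = kon[diphosphate] + koff and take Kd = koff/kon. Intercepts are unreliable, so confirm koff by chasing with plain ADP.
2. Work out the share that stays bound, [E]/([E] + Kd), using the concentration after mixing. Enzyme at ten times Kd holds about 90%, whereas enzyme equal to Kd holds half. A fast off-rate is fine if rebinding keeps occupancy high.
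3. Pick the best-retained label whose triphosphate is cleaved and binds several times faster than the next step. Use all the enzyme you reasonably can, at least four to five times the nucleotide, and saturate with DNA.
4. Repeat with diphosphate in place of triphosphate. Equal final signals suggest the same final complex.
5. Time cleavage by quench-flow and phosphate release with a biosensor. Even if both match your slow phase, you don't yet know which step sets the pace.
6. To find out, use ATPγS with the same label, checking that it stays essentially intact. A surviving phase points to a change before cleavage. Its rate should level off with increasing enzyme, and it should remain with a single label isomer.

Your rates will belong to that analog. If every product binds weakly, include release in your model, and don't read a missing phase as a missing step. If release is what you want to watch, this selection rule doesn't apply.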